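Digesting a nematode larva's cuticle is meant to let antibodies reach the cells inside. For unknown reasons, strains need very different digestion times, so a fixed schedule can leave one sealed and falsely negative.

Likewise, antibodies applied to intact cultured T cells miss the receptor TIM-3 stored within them, so staining can fall while total protein rises. Both methods report only what the reagent can reach.

**Worked case**

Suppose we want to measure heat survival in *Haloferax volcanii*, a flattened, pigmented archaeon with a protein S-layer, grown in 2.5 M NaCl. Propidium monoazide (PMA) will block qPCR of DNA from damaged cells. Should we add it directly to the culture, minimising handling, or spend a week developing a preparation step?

PMA corresponds to the antibody, and the S-layer to the cuticle or cell membrane. Because this reagent marks death, however, exclusion would inflate survival. In *Haloferax* that is a suspicion, but it justifies the week: in the related *Halobacterium salinarum*, the layer apparently impedes PMA, which salt also weakens.

Start from the *Halobacterium* method. That species tolerates 2 M NaCl and 25 mM KCl when supported by 15% sucrose, and ten minutes in this buffer with 5 mM EDTA disaggregates its S-layer. Suppression of killed cells then exceeds ten cycles, provided the amplicon is long, about 580 bp. Test live and heat-killed *Haloferax* with and without EDTA, adopting the treatment if it improves dead-cell suppression while leaving the live signal unchanged.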